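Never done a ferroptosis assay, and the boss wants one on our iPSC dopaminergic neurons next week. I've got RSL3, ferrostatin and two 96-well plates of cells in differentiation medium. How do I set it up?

Use the first plate for an RSL3 dose response with and without ferrostatin, and save the second for a refined repeat. Check your medium now, though. Dopaminergic media usually contain B-27 and ascorbic acid, and the antioxidants, especially vitamin E in B-27, can mask ferroptosis. Order B-27 minus antioxidants and make assay medium with that, omitting ascorbate but keeping your growth factors. If it won't arrive in time, N-2 alone is a reasonable short-term substitute. Leave out any 2-mercaptoethanol too, since it can blunt RSL3 even with antioxidant-free B-27. That may not hold in your neurons, so if your recipe includes it, check by adding it back to a few vehicle and RSL3 wells on plate two.

Switch plate one 24 to 48 hours before dosing, using three or four gentle half changes, since neurons peel easily. Make your drug dilutions in assay medium too. In the inner 60 wells, run vehicle and seven fivefold RSL3 dilutions from 10 µM to below 1 nM, in triplicate, with and without 1 µM ferrostatin. That takes 48 wells, and the low doses matter because neurons can be very sensitive in this medium. Use the other twelve for triplicates of untreated cells, detergent-killed cells, and vehicle and 2 µM RSL3 in your original medium. Add ferrostatin an hour before RSL3, maintain its concentration when you dose, and match DMSO throughout at 0.2% or less.

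At 24 hours, photograph the wells, as neurites often fragment before cell bodies die, then read viability with CellTiter-Glo and normalize to vehicle in the same medium. If the cultures are mixed or clumpy, fix and count TH-positive neurons instead. You're looking for dose-dependent death that ferrostatin prevents. Unrescued killing at the top doses may be off-target.

If it works, repeat on plate two with twofold steps around the EC50. If nothing dies, confirm that your RSL3 is the active 1S,3R isomer, then lengthen antioxidant withdrawal, with extra half changes to reduce carryover, and treat for 48 hours, adding 20 to 50 µM ferric ammonium citrate to some wells. If the vehicle wells deteriorate, shorten the withdrawal, and check whether ferrostatin alone protected them, since withdrawal itself can trigger ferroptosis. When you show your boss, call it a pilot, as two plates from one differentiation are one biological replicate.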